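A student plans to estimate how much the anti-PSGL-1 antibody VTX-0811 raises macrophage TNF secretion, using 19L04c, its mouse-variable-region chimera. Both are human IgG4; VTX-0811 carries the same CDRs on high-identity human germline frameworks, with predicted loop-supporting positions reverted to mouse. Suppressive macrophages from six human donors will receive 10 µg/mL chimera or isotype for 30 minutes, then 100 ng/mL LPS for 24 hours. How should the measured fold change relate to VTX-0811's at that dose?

The useful way to judge your substitute is to follow each antibody from the medium to the TNF reading. You start with 10 µg/mL, about 67 nM. At ordinary cell densities, that is a large excess over the available PSGL-1, so binding, internalisation and adsorption to plastic should remove only a small share of either antibody over 24 hours.

Next comes binding, where humanisation could make a difference. Changing frameworks can alter the CDR loops and weaken affinity, but closely matched frameworks with the supporting residues restored usually preserve the epitope and keep affinity within a few fold. As a rough illustration, moving the dissociation constant from 1 to 3 nM would lower occupancy only from 99% to 96%. It would have to reach tens of nanomolar to matter much, and nothing here suggests such a loss. The antibody also remains present during LPS stimulation, so molecules that dissociate are replaced.

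Once bound, the antibodies can cluster PSGL-1 or engage Fc receptors. Both are human IgG4, so those interactions should be much alike. The mouse variable regions could provoke anti-drug antibodies in a person, but macrophages in a dish cannot mount that response. Preparation differences, such as trace endotoxin, are unlikely to compete with 100 ng/mL LPS, assuming reasonably clean, unaggregated stocks.

Finally, secreted TNF accumulates, and some is consumed or degraded before you sample it. Neither antibody binds TNF, and there is no reason for those losses to differ between them.

You should therefore expect the chimera's fold change over isotype to be about the same as VTX-0811's at this dose, with any difference probably smaller than the variation among your six donors. Report it as an estimate obtained with the chimera, and avoid extending it to subsaturating doses, where modest affinity differences would matter more.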